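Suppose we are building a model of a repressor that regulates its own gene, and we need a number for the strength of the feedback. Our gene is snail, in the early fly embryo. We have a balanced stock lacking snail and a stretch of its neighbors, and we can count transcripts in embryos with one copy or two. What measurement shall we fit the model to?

Most people would set up one cross and fit its one-copy to two-copy ratio. But that ratio comes out about 0.25 higher when the mother supplies the deletion, enough to make partial compensation look complete, and your feedback parameter inherits the difference. My money is on her genotype as the cause. So cross both ways, and stain stage-matched embryos together with two-copy controls. Mate the deletion fathers to females of the control mothers' genotype. If the ratios disagree, show both fits, and use the paternal one as your opening bet.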